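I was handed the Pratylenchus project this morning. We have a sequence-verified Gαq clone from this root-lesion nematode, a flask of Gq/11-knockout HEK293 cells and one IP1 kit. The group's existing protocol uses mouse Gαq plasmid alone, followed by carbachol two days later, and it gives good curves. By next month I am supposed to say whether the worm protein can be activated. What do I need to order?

I need RIC-8A and M3 plasmids, and both go into my first transfection. My instinct was to copy the mouse protocol and add one fix at a time. But a worm Gαq can stay flat with just the chaperone or just extra receptor, yet respond with the pair. I would cross off both and blame the clone. Per 10 cm dish, I'll use 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector. Other labs report mixed outcomes, so I'll check single additions and no additions alongside, each with its own Gαq-free control.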